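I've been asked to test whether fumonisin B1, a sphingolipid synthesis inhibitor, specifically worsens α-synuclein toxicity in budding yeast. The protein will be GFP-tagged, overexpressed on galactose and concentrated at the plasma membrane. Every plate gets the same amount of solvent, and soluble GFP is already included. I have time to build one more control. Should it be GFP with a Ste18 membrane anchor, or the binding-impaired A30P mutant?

Solvent toxicity is the obvious worry, but the solvent is matched throughout, so I can drop that.

What does each option take away? A30P looks the closer match, yet it largely removes the protein from the membrane, and with it the work of handling it there. Whenever a control lifts a general workload, the effects of that workload get assigned to the particular agent. I remember that silencing hairpins in fly neurons can activate the energy sensor AMPK with no target at all, possibly by engaging the silencing machinery. Against hairpin-free flies, that looks gene-specific.

My equivalent machinery is membrane trafficking. A30P and soluble GFP could both grow happily because they ask little of it, and I'd believe I had two independent proofs of specificity.

So I'll build the anchored GFP. With sphingolipid synthesis inhibited, even this innocuous protein collects in puncta, and fumonisin B1 can make it severely toxic while soluble GFP cells stay healthy. It's the comparison α-synuclein has to exceed.

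I'll put Ste18's last nine residues at GFP's extreme C terminus, using the same vector and promoter, and verify membrane localization, similar abundance and normal untreated growth. Since 5 µM can already act strongly, I'll start low. At three days I'll calculate treated over untreated growth for each strain. If anchored GFP suffers as much as α-synuclein, I'll report a general intolerance of membrane-targeted protein.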